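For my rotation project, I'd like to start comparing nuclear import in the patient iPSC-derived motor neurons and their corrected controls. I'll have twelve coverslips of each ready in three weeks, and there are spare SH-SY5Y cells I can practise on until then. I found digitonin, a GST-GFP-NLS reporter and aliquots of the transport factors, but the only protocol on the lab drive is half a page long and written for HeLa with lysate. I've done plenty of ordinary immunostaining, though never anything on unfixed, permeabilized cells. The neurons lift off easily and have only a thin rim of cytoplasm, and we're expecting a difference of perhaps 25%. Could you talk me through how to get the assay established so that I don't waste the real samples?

Establish the chemistry on SH-SY5Y, but ask now for a few spare neurons, because the digitonin dose won't transfer reliably.

In week one, titrate 10 to 50 µg/ml digitonin for five minutes on ice in your HeLa protocol's transport buffer. Choose the lowest dose that admits fluorescent 70 kDa dextran to the cytoplasm while leaving nuclei dark.

In week two, try roughly 1 µM each of reporter, importin alpha, importin beta and NTF2, with 3 µM Ran, 1 mM ATP, 0.5 mM GTP, 5 mM creatine phosphate and 20 U/ml creatine kinase. Fix after 5, 10, 20 and 30 minutes at room temperature, and pick a time when signal is still rising, since a plateau could hide 25%. Include no-factor and wheat germ agglutinin controls. If reporter sticks to the cytoplasm, 1% BSA or 0.01% Triton X-100 in the mix can reduce it. With fragile neurons I'd start with BSA, and use Triton only if nuclei of both genotypes still exclude dextran in it.

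In week three, rehearse on the spare neurons. Keep coverslips in their wells, exchange liquid slowly at the wall and never drain them. If they still lift, try a live NLS-NES reporter.

Of each twelve, allow three for titration, three for controls and six for measurement, processing genotypes together and blinded. Measure confocal nuclear intensity within a Hoechst mask, as that thin rim makes ratios unreliable. Exclude leaky nuclei using fixable dextran, but count them, since patient nuclei may be more fragile. Treat this differentiation as a pilot, because a convincing 25% difference will need at least three.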